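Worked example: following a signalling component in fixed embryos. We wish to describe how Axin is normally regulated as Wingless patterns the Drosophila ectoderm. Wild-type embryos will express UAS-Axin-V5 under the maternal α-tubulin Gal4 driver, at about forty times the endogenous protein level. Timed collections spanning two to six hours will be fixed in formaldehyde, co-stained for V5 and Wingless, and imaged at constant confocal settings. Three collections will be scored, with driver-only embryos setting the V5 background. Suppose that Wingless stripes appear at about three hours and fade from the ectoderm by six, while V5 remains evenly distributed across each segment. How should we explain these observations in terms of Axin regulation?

I'll follow the Axin from its source. Maternal Gal4 drives it throughout the early embryo, and the protein joins APC, GSK3 and CK1 in destroying Armadillo. Because Axin is a limiting scaffold, the tagged protein also changes the pathway. A few-fold excess might be tolerated, but fortyfold should overwhelm the receptors' capacity to inhibit it.

Does the Wingless pattern show this? Pair-rule genes initiate the stripes, so they would appear on time regardless. Maintenance requires Wingless signalling, through Engrailed and Hedgehog in neighbouring cells. Normal ectodermal expression persists beyond six hours, so its loss is what I'd expect from blocked signalling.

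At the microscope, V5 reports the whole tagged pool. Any small fraction recruited, stabilised or degraded in response to Wingless would be buried in the excess, and the signal itself is disappearing. Driver-only embryos establish staining background but cannot correct this.

I would explain the observations as Axin overexpression shutting down Wingless signalling and stripe maintenance. Uniform V5 does not show that Axin is normally unregulated. I'd check for Wingless persistence in driver-only embryos, expecting the overexpressers to lose Armadillo and Engrailed stripes and form a denticle lawn. I'd then repeat with endogenously tagged Axin, or a near-endogenous transgene that leaves these patterns normal.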